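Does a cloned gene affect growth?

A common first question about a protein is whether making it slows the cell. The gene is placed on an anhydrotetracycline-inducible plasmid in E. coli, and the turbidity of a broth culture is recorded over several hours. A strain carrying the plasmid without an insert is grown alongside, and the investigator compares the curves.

Grow both strains to OD600 0.5 before inducing, then split each between inducer and solvent. Compare how many doublings induction costs each strain. Inducing at inoculation offers a longer curve, but it can slow cells carrying the empty plasmid, even at a dose harmless to plasmid-free cells. Beside that impaired control, an inhibitory protein may appear inactive. Waiting can spare the control while still revealing growth arrest. This density has been established only in limited conditions, so verify that your empty-plasmid strain grows equally well with and without inducer.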